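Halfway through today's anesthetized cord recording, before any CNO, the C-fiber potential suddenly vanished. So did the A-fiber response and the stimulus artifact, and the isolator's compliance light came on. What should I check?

You almost certainly have an open stimulating circuit. The compliance light means the isolator can't drive the requested current, and the missing artifact fits. Switch its output off before touching anything, and don't turn the current up.

1. Check the nerve contact. The nerve may have slipped off a hook, dried or become insulated by oil or clot. Moisten it with warm saline, wick away the excess, reseat it on both poles and cover with oil. With needle electrodes, check that neither has pulled out.
2. Check both leads, especially clips and solder joints. Test continuity while wiggling them, and swap any suspect cable.
3. Check the isolator battery, since a weak one can also trigger the light.

The quickest way to locate the fault is to replace the electrode leads with a 10 kilohm resistor and pulse at 1 mA. If the light stays on, change the battery or isolator. If it clears, reconnect and dip the electrode tips in saline. A warning now implicates the leads or electrode, while none implicates tissue contact.

Leave the recording electrode where it is, and check anesthetic depth and temperature as you work. Once responses return, redetermine threshold and collect a fresh 20 to 30 minute baseline. Since you haven't given CNO, the experiment should still be usable.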